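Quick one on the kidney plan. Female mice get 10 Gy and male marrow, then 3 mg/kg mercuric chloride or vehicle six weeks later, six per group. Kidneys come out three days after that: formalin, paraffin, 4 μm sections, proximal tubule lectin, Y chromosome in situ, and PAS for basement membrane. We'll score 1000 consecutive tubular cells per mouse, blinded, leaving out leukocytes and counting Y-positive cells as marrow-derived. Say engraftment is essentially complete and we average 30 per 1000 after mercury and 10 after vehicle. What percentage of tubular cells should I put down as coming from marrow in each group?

Put down 3% after mercury and 1% after vehicle as the observed Y-positive fractions, but correct them before calling them the marrow contribution. The real figures are probably nearer 4–6% and 1.5–2%, as a rough estimate, and you need a male control to fix them.

The reason is section thickness. A tubular nucleus is roughly 6–8 μm across, so a 4 μm section holds only part of it, and the Y chromosome occupies one small region. Many donor nuclei will appear in your section with their Y left in the next slice, and you'll score them as female. Add imperfect hybridisation in paraffin tissue, and even a fully male kidney might show a signal in only about half to two-thirds of its tubular nuclei. That is too large a loss to ignore when the percentage itself is the result. Complete engraftment and blinding don't recover those cells.

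Run male kidneys alongside, with the same fixation, thickness, hybridisation and scoring rules, and divide your observed fractions by the fraction of male tubular cells that score positive. If that were 60%, for example, you would report 3/0.6 = 5% after mercury and 1/0.6 = about 1.7% after vehicle. Ideally, include mercury-treated males too, since regenerating cells can have larger nuclei, which makes the Y easier to miss.

If detection is similar in injured and uninjured tubules, the threefold difference between groups stands, because both are undercounted by the same factor. In the write-up, give the raw counts, the male detection rate and the corrected percentages together.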